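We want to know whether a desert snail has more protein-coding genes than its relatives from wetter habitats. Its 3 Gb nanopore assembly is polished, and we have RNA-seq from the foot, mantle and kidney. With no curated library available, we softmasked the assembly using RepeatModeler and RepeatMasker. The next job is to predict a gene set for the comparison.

Long reads preserve satellite arrays that short reads tend to collapse. Your assembly may therefore contain three kinds of repeat: dispersed elements, short tandem units, and long arrays of larger units. RepeatModeler targets the first, and RepeatMasker adds the second. The third can reach the gene predictor looking like ordinary sequence, where it could seed spurious models.

Call the RepeatMasker intervals R. The missing arrays lie outside R, so hardmask its interspersed portion in a copy and search the remainder for periodicity. Tandem Repeats Finder does this without a library, using `2 7 7 80 10 50 500 -d -h -l 10`.

An array with period p also repeats at 2p, so hits overlap. Convert them to zero-based BED and merge them into a set T. It follows that the mask is R ∪ T, and the repeat fraction is |R ∪ T| divided by assembly length.

Apply that union to the original with `bedtools maskfasta -soft`, and then predict genes. The benefit to prediction accuracy is unmeasured, so check that T largely spares coding exons supported by your RNA-seq. Treat the relatives' assemblies likewise before comparing counts.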